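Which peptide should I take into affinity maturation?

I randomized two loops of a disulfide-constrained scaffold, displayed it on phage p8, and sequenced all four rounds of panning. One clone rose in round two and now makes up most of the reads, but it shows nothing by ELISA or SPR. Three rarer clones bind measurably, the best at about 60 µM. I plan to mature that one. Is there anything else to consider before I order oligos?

Best answer: Choosing by Kd alone could discard your best parent. Repeated multivalent selection can enrich binding too weak for either assay, and starting affinity need not predict room for improvement. Advance the dominant clone provisionally beside your confirmed binder. Since it might still be a fast grower, test whether the confirmed peptide competes with its phage, and pan single-position NNK variants with and without target, looking for target-dependent preferences. Then randomize its untouched loops in separate libraries, keeping the selected loops fixed. Stay on p8 until binding improves, because monovalent p3 can lose weak binders.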